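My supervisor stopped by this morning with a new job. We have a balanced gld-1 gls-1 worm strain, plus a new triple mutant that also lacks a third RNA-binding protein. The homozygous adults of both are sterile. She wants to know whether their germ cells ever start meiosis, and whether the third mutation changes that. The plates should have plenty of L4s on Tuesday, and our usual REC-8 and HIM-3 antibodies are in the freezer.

The choice of marker matters most here. HIM-3 is undetectable in gld-1 gls-1 although the cells do enter meiosis. With our usual pair, both strains could look blocked, and I'd miss any real difference. Perhaps these regulators control HIM-3 expression, but the cause isn't known. I need an antibody against phosphorylated SUN-1. One against total SUN-1 would label premeiotic cells too.

First, I'll pick mid-L4 homozygotes on Tuesday, dissect about 24 hours later, and stain for phospho-SUN-1, REC-8 and DNA. The triple gets HIM-3 as well, in a separate batch if necessary. The HIM-3 problem is documented for just one allele combination, so I shouldn't assume how a relative behaves.

Second, I'll include wild type to check the antibodies and stain GLH-2 to check penetration in the mutants. Neither proves that a mutant expresses my marker. My negative control will be gld-3 nos-3, since I'd expect some entry in more than half of gld-2 gld-1 germ lines.

Third, I'll follow each gonad from its distal tip, looking for where nucleoplasmic REC-8 falls steeply and nuclei turn into crescents. REC-8 stays on meiotic chromosomes, so it needn't vanish.

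Fourth, I'll make the calls. Envelope phospho-SUN-1 in the nuclei past that boundary means positive, with or without HIM-3. Lone stained nuclei might be dividing and don't count. I won't insist on pachytene or gametes, because cells can start meiosis and back out. Negative means nucleoplasmic REC-8 from end to end, no crescents and no meiotic staining.

Fifth, if REC-8 and shape say entry but a marker is blank, I'll try an independent marker before deciding.

Finally, I'll give her the positive fraction and markers for each strain. That tells her whether meiosis starts, while leaving open whether axes form properly or meiosis finishes.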